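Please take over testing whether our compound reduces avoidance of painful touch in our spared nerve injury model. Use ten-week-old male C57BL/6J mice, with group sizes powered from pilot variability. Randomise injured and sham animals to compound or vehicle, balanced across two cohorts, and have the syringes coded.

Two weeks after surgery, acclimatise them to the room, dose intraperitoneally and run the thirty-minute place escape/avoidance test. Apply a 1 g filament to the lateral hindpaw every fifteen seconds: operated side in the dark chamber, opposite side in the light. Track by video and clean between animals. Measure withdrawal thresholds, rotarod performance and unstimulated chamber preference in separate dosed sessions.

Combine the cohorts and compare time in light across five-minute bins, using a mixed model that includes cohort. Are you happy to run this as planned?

The place escape/avoidance test sets a mouse's preference for darkness against the unpleasantness of having its injured paw touched there. An effective compound should reduce time in the light among injured animals, so the main question is what else could produce or conceal that shift.

The stimulus site could be a problem after spared nerve injury, because much of the sole loses its innervation. In the standard operation, however, the lateral hindpaw is supplied by the spared sural nerve and is reliably hypersensitive at two weeks. A 1 g filament should be well above threshold there. It may occasionally provoke withdrawal of the opposite paw too, but the test needs only a clear difference in unpleasantness between sides, and the sham groups show whether stimulation itself shifts preference.

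Sedation or poor coordination could leave a mouse sitting in the dark and so mimic relief. Dosed rotarod testing addresses this, and video tracking would expose a marked fall in movement. A change in anxiety or light aversion could also alter chamber choice, but the unstimulated preference session and compound-treated shams test for that directly. Running these measurements separately keeps additional handling and filament stimulation out of the avoidance session.

Avoidance is learned during the test, so impaired learning could also flatten the response. The contingency is repeated every fifteen seconds, which keeps memory demands modest, and the stated aim concerns reduced avoidance without asserting a mechanism. Withdrawal thresholds will help interpretation by showing whether sensitivity changes alongside it. The five-minute bins preserve the development of avoidance, while the mixed model can accommodate repeated measurements and the balanced cohorts. Using only males limits the conclusion to males without biasing the comparison.

No remaining risk is large enough to justify altering the design, so the study should go ahead as planned. Confidence is fairly high that less time in the light among treated injured mice, with motor performance and unstimulated preference intact, would reflect reduced avoidance of painful touch.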